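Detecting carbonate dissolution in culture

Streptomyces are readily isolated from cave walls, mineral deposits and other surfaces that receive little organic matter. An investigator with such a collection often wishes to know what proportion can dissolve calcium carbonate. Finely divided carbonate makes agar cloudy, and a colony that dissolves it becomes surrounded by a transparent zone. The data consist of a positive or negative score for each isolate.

Since organic acids attack carbonate, supplying sugar throughout seems sensible. Its effect, however, depends on the base. Glucose promotes clearing on dilute nutrient agar, probably by offsetting ammonia released from amino acids, but can suppress it on minimal medium for unknown reasons. A screen with sugar in every plate may miss well over half the dissolvers.

The primary medium should therefore have no added sugar. Use, per litre, 2 g CaCO₃, 0.5 g L-asparagine, 0.5 g K₂HPO₄, 0.2 g MgSO₄·7H₂O, 0.01 g FeSO₄·7H₂O and 10 g agar. Prepare a second batch with 5 g/l glucose for the few strains that may require it. Inoculate both with every isolate, hold them at 28°C for four weeks with sterile controls, and assess growth independently of clearing.

Give the proportion positive on each medium and on at least one, the last being a minimum estimate. The glucose effect is not established across genera or habitats, so compare how many isolates clear exclusively on each plate. A halo demonstrates ability in culture and leaves activity in the cave an open question.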